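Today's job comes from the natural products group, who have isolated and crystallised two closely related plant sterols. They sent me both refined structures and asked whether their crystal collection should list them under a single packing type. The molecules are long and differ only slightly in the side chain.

Two crystals can agree exactly in part and still differ as a whole. For these sterols, matching every second molecule could earn a 3-D verdict in XPac, and one common double layer could satisfy Mercury's default 15-molecule comparison regardless of stacking.

So I will select the shared core in XPac and search the construct for omissions. Afterwards I will overlay 30 molecules in Mercury, permitting molecular differences and making sure the cluster spans more than a double layer. They get one listing only if I find no omissions and all 30 coincide.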